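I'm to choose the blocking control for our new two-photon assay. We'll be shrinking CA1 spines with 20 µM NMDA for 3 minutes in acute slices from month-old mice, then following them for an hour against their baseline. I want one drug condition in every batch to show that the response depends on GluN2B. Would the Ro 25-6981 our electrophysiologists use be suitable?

It would make a working assay look broken. These spines need GluN2B to shrink, but they shrink fully in Ro 25-6981, even when it takes away half the NMDA receptor current.

What I need is conantokin-G, the antagonist that competes at GluN2B's glutamate site. It goes into the bath at 2 µM, 40 minutes before I begin recording, and stays until the last stack. Vehicle slices run alongside should lose around 15% of spine volume, and blocked slices just a few percent. I'm writing conantokin-G into the protocol.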